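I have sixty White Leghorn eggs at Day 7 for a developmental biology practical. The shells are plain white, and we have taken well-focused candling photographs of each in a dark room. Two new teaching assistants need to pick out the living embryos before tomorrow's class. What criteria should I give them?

Use the standard poultry criteria. A branching network of red vessels around a dark embryo indicates life, a blood ring indicates death, and a clear egg is infertile or died very early. Looking for vessels becomes misleading when pigment or spots conceal them, and then the sharpness of the air-cell border is a better guide. Your shells are plain white, so Day 7 vessels should show readily and their absence is informative. Show the assistants an example of each category, and candle any uncertain eggs again yourself.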